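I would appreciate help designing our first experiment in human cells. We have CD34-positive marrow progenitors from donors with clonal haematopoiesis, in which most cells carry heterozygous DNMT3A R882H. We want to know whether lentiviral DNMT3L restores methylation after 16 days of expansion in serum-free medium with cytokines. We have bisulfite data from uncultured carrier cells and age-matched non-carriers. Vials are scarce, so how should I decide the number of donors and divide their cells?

Spend your first vials on an empty-vector pilot lasting all 16 days. R882H is the human counterpart of mouse R878H, and heterozygous mouse progenitors partly remethylate during cytokine expansion without any treatment, probably because their remaining functional DNMT3A stays highly expressed. If yours do likewise, using uncultured cells as the baseline will exaggerate the benefit and leave you short of donors. The mouse evidence is slim and comes from a single culture system, so you need your own measurement.

1. Write down the expectation from genotype. Your cells retain a normal allele, so allow for a rising control. You would expect a flat one if DNMT3A were absent.

2. Select hypomethylated regions from the uncultured data, with carrier mean M and non-carrier mean W. Score this same set in all cultures.

3. Calculate f = (pilot − M)/(W − M), and set the expected control to C = M + f(W − M). Until the pilot is read, pencil in 0.25 to 0.5 and plan around 0.5. That is a guess borrowed from mouse planning. Measure the mutant allele fraction before and after culture too, since outgrowth of normal cells would also raise methylation.

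4. Base the donor number on treatment minus C, taking W − C as the largest plausible effect. With the same variance and endpoint, you need about 1/(1 − f)² times as many donors as the uncultured gap suggests. That is nearly double at 0.25 and quadruple at 0.5.

5. Split every donor's cells between DNMT3L and empty vector, and harvest them together. Express the contribution of DNMT3L as (treated − C)/(W − C), using that donor's measured control.

6. Add a wild-type DNMT3A arm as a positive control. If you can obtain DNMT3A-knockout progenitors, test DNMT3L there, where it should have no enzyme to assist. Should the knockout controls gain methylation, examine reads over the targeted exons for cells that kept the gene.

If material runs short, protect the matched empty-vector arm ahead of the other controls.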